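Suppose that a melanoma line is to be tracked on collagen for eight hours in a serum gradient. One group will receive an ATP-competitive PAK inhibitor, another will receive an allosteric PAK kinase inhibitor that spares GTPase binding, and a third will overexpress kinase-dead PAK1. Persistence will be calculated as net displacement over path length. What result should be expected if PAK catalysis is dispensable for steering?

Begin with what the treatments have in common: each fills the cell with an intact but inactive enzyme. Such molecules can hold signalling complexes together that would normally disperse. Several apparently independent tests then amount to one test, repeated.

In fibroblasts, inactive PAK appears to behave this way, driving surplus PI3K activity and protrusion that disregards the gradient. If the melanoma cells follow suit, persistence could fall in all three groups even though catalysis is dispensable. An investigator expecting no change would take this as strong evidence of a requirement.

The outcome cannot be deduced, however. Laboratories report conflicting results, and in some cancer lines PAK inhibitors lower phospho-AKT. The line must therefore be examined directly, by comparing inhibitor with vehicle for phospho-AKT relative to total AKT, cortactin rings and spreading.

Because a fall in phospho-AKT does not exclude local PIP3 patches, test PI3K co-inhibition regardless. Give vehicle, PAK inhibitor, 10 µM LY294002 or both an hour before tracking, and measure how much the gradient adds to persistence in each. Check that this gain survives LY294002 alone, that any excess signalling is suppressed, and that PAK stays inhibited. If surplus PI3K activity accounts for the defect, cells given both drugs should respond about as well as those given LY294002 alone. A remaining gap supports, but does not prove, a need for catalysis.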